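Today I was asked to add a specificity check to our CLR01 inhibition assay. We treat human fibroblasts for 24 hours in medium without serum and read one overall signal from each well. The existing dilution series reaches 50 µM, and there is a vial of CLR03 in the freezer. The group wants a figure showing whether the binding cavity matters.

A quick duplicate series could make specific inhibition look nonspecific, because CLR03 may lower the signal by injuring cells. In cultures like ours, it can cut MTT viability above 16.7 µM, whereas CLR01 is tolerated at our top dose. That limit is provisional, so I will measure each compound's tolerated range myself, requiring MTT and nuclear counts of at least 90% of vehicle. I will pair equal doses where those ranges overlap. Above the overlap, I will compare CLR01 with vehicle, monitor viability and make no claim about the cavity.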